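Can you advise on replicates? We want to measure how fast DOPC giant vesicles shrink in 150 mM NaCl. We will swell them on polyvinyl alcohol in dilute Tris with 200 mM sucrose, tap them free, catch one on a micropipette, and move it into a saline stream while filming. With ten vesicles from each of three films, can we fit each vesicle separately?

Separate fits require separate objects, and a knock can bring down whole groups if they grew crowded on their support. Vesicles swollen in physiological saline do just that, forming attached hemispheres that tap off as clusters. They call for a light lipid deposit and gentle pipetting.

However, that requires salt to be present during growth on the film. Yours meet it only when they are already closed, detached and held alone, with no neighbors to cluster with.

Keep the gentle tap. Fit each shrinkage curve individually, average the ten rates from each film, and report the variation among your three independent preparations.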